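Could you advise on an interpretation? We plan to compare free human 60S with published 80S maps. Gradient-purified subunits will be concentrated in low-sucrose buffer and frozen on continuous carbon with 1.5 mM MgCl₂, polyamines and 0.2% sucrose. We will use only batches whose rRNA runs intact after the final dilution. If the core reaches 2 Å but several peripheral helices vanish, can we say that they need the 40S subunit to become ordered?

Nuclease attack is the obvious worry, but your check on the final sample largely answers it.

I am more concerned that you are taking one component out of an assembly and also thinning out the medium it was isolated in. A lone component can be less tolerant of handling than the whole, and without a protective cosolute its outside may be deranged at surfaces while its interior stays sharp.

Assembled 80S ribosomes reportedly manage without sucrose, whereas free 60S can lose peripheral order at 0.2%, perhaps at the air–water interface or on the ultrafiltration membrane. Damage would thus fall on just one side of your comparison, and would look exactly like dependence on the 40S. Neither carbon nor a 2 Å core excludes it.

Before making the claim, prepare the subunits with more sucrose. Hold it at 12% while concentrating to about 2 µM, and dilute tenfold to 1.2% for plunging. Reconstruct both preparations from the same number of particles and filter both to around 6 Å. Look also at whether the weak helices share a face that could lie against an interface. Density that comes back with no 40S added points to an artefact. Expect the L1 stalk and expansion segments to stay somewhat blurred, as they really do move, and reserve your hypothesis for regions that are ordered in 80S yet remain weak at the higher sucrose concentration.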